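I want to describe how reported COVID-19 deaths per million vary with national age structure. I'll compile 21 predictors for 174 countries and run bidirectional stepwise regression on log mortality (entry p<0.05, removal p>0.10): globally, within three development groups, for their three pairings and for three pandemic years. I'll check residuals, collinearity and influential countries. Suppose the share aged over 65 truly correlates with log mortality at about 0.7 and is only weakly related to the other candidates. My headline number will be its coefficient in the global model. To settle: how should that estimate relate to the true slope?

I first ask what ordinary regression estimates assume: that the model was chosen before seeing the data. Stepwise selection breaks that assumption, especially for marginal predictors that enter only when chance exaggerates them. With 21 candidates across ten models, I should expect some spurious selections.

But is age marginal? A correlation of 0.7 across 174 countries gives a t statistic of about 13, against an entry threshold near 2. It would be selected in virtually every sample and survive any reasonable multiplicity correction, so selection has almost no opportunity to inflate it. The subgroup models do not alter my global estimate.

Could the choice of other predictors move its coefficient? That would matter if they were close proxies for age, but they are stipulated to be only weakly related, so their entry or removal should shift it little. Uneven death reporting would complicate a claim about actual mortality, but I am describing reported deaths.

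I therefore expect the global coefficient to sit close to the true slope, with negligible selection bias. Its standard error should be roughly 8% of the slope, giving a 95% interval of about ±15%, or somewhat less if other predictors explain additional variance. I can report it as a country-level association.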